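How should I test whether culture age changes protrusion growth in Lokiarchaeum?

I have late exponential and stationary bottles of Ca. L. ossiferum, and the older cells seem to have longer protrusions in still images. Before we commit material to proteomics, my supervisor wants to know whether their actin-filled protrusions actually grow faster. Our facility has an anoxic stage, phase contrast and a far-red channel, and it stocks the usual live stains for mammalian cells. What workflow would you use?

Order the original SPY650-FastAct, and make sure there is no X after the name. FastAct_X and SiR-actin leave this organism almost invisible, however well they serve your facility's other users. The original shows the body and dynamic protrusions. That ranking is qualitative, but it applies to your species.

The catch is that it cuts protrusion growth speed by around half. You cannot assume that young and old cultures are slowed equally, so base the proteomics decision on unstained cells.

1. Check that each bottle has more than a million Lokiarchaeum cells per millilitre, at above 20% relative abundance.
2. Take two aliquots per bottle. Add probe stock directly to one at 1:1,000 and leave the other alone.
3. Load and seal glass chambers anaerobically. Skip poly-L-lysine, since it slows both protrusions and migration.
4. Give all chambers at least three hours. This recipe works but is not a proven optimum, and shorter staining is unvalidated.
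5. Record at about 22 °C under anoxic gas, taking a frame every 10–30 seconds. For fluorescence, use 640 nm with 50 ms LED exposures, or the weakest confocal power that shows protrusions. Use phase contrast for the unstained aliquots.
6. Register the movies on the cell body, draw kymographs along protrusions, and divide length change by time.
7. Verify that bacteria in the stained sample are dark, and that unstained cells are too. In spare aliquots, swinholide A should halt protrusion growth and migration at about 50 ng/ml, and dim the signal without erasing it at 100–250 ng/ml. Don't substitute cytochalasin B, which does little here.

Now compare unstained speeds between ages, using replicate bottles. Present the fluorescence as evidence that the protrusions contain actin. Also give the stained-to-unstained speed ratio for each age, since the expected halving is only a loose estimate.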